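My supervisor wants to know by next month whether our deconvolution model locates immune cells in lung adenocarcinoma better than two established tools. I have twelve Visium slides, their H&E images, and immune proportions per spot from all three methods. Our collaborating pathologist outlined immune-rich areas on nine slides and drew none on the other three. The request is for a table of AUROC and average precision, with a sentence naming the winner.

I should have the disagreements regraded blind before I treat any unmarked spot as negative. Outlines can leave out whole dense infiltrates, and the method that detects them is then charged with false positives. In theory, with half the true positives marked, a perfect detector gets an average precision of only about 0.5. Here is my order of work.

1. I'll regard unmarked spots as unverified on all twelve slides, including the three blank ones.
2. I'll map expression-only estimates beside the output of an H&E lymphocyte classifier, averaged over each spot by pixel overlap. Anywhere both are high outside an outline is suspect.
3. For each method and slide, I'll select unmarked spots above Q3 + 1.5 × IQR of the predicted proportions. Pooling the three lists avoids favoring our model.
4. I'll add the same number of random other spots, plus outlined spots where available. These show how the reader grades background and accepted infiltrates.
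5. A second pathologist will grade shuffled, spot-sized crops as low, middle or high, seeing neither groups nor predictions. I'm deciding now that only high counts as positive.
6. With grades coded 1 to 3, I'll run a one-sided rank-sum test of candidates against random spots. Higher grades that resemble outlined spots indicate omissions, though a nonsignificant difference from outlined spots doesn't prove equivalence. Background-like grades suggest real false positives, perhaps from diffusing transcripts.
7. The table will show scores with original labels, individually reviewed spots corrected, and disputed spots excluded. I'll name a winner only if the ranking holds throughout.

If nobody can review, I'll flag suspect slides and report the exclusion analysis, without relabeling from predictions. Evidence on how often omissions occur is thin, so I have to check our own slides. Infiltrates that every method misses will escape this targeted review. Any method that reads the H&E may also share the reviewer's mistakes, which makes a CD45 stain the better confirmation.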